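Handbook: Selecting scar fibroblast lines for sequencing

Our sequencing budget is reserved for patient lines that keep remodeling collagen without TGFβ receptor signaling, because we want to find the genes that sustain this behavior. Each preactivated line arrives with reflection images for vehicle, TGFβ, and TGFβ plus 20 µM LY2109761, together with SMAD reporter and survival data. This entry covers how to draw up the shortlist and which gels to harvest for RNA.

Do not shortlist from the 20 µM images. At that concentration LY2109761 can itself induce remodeling through MEK–ERK in viable, SMAD-silent cells, although it suppresses remodeling near 2 µM. You could spend the budget sequencing a drug response and mistake it for persistent activation.

1. Compare each line with and without TGFβ in the gel. Activation markers can linger for days after strong remodeling has subsided, so markers cannot substitute for this comparison.

2. Retest candidates at 0.25, 0.74, 2.2, 6.7 and 20 µM. This matters most, because a line that looks resistant at the top may respond fully lower down. Pretreat for 90 minutes and hold DMSO constant at 0.2% or below. For precious samples, use about 2 and 5 µM, as 10 µM is not reliably below the turning point.

3. Prepare parallel gels with drug but no TGFβ, always including 20 µM. Any reproducible rise over vehicle means that treatment is creating the phenotype you are selecting.

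4. Score inhibition as (T − D)/(T − C), with T for TGFβ, D for TGFβ plus drug and C for vehicle. Plot every score, since a monotonic fit masks a rebound. If T is close to C, the ratio is unstable, so compare raw signals.

5. Assay SMAD, cell death and phospho-ERK normalized to total ERK. Use responsive lines to find the lowest dose that stops SMAD signaling and suppresses remodeling without ERK activation or toxicity. Verify it in each candidate, because these dose ranges have support from only one culture system.

6. Where remodeling returns at high doses, reduce the dose, then test nontoxic PD0325901. Do not classify lines by MEK or ROCK inhibition, since either can block both drug-induced and TGFβ-induced remodeling.

7. Shortlist only lines that still remodel at a SMAD-silencing dose that causes no stimulation by itself. Harvest RNA at that dose, with vehicle and drug-only samples, so that compound effects can be recognized.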